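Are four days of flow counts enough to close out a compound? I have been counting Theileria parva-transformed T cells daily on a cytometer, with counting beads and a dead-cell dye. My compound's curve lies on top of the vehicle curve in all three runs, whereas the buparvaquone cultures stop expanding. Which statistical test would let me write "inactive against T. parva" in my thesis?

Every cell in your live gate is a T cell, and it counts once however much parasite it carries. Some compounds cut that burden roughly as far as buparvaquone does and leave days of proliferation untouched. No test on these curves can exclude that. The remaining parasites may be enough to drive division, although this explanation is unproven.

What you can write today is "no effect on host growth; antiparasitic activity not determined."

To settle it, make cytospins after 48 hours with your compound, vehicle or buparvaquone at 50 ng/mL. Label them with DAPI and anti-H3K18me1, plus a schizont surface antibody if you have one. Tally parasite nuclei per T cell for 50 or more cells per treatment, in three independent runs. Divide the treated mean by the vehicle mean and subtract the result from one to get the fractional reduction.

Set your threshold from control variation, such as three standard deviations from vehicle. If the compound passes, you have a host-sparing hit to confirm. If parasite counts match vehicle while buparvaquone lowers them, you can report no detectable activity at that dose and time.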